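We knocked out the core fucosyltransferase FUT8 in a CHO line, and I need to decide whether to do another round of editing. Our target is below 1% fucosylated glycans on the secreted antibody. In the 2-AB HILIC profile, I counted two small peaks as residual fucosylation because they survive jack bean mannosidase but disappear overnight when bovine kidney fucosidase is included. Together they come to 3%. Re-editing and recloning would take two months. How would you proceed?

Verify the 3% before editing again, because those peaks may contain no fucose. Bovine kidney fucosidase can have a β-N-acetylglucosaminidase impurity of up to about 0.2%. In a long incubation, it may expose GlcNAc-protected arms to mannosidase, erasing minor hybrid or truncated complex glycans.

1. Run individual glucosaminidase, mannosidase and fucosidase digests alongside untreated material. If glucosaminidase moves your mannosidase-resistant peaks, they have terminal GlcNAc.
2. Obtain both peaks' masses, since terminal GlcNAc does not rule out fucose. The residues contribute 203.08 and 146.06 Da respectively, whereas their HILIC shifts are too similar to distinguish reliably.
3. Check the certificate, and try your lot on a fucose-free standard with terminal GlcNAc at your usual loading, dose and time. This mechanism is plausible but needs that direct test. If GlcNAc is lost, change to recombinant fucosidase.
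4. Recalculate fucosylation as 100 times the area of confirmed fucosylated peaks divided by total glycan area. Use the undigested profile, because mannosidase can shrink these peaks considerably.

Once both peaks are resolved, consider re-editing only if the corrected figure still misses your target.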